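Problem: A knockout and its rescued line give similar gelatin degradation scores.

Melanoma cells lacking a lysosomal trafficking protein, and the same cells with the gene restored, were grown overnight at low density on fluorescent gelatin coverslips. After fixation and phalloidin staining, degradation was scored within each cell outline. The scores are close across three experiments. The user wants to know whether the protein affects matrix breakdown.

Possible cause: The score ignores gelatin outside the cells. Secreted protease, including protease on vesicles, can act there, and this activity may change much more than degradation underneath. Pooling everything per cell would understate the larger change.

Remedy:

1. Match cell density and incubation time, because the distant readout does not correct for the number of secreting cells.
2. Threshold actin and fill holes to make a mask. Cell-free area is field area minus mask area.
3. Count dark spots blind. If automating, fix one threshold and size limit against manual counts, making sure small spots survive.
4. Estimate false spots from a coverslip incubated without cells. Empty parts of seeded coverslips may be degraded.
5. Label each spot inside or outside. Overlap with actin puncta supports calling an inside spot an invadopodium.
6. Calculate percentage degrading (100 × cells with underlying spots ÷ all cells), local activity (underlying spots ÷ degrading cells) and distant activity (outside spots ÷ cell-free area). Compare each across at least three independent experiments.
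7. Track both lines on the same gelatin, for example every 10 minutes for 16 hours. Another substrate may give different speeds. If the line with more distant spots is no faster, greater travel is unlikely, though more active cells could still leave more footprints.
8. Before claiming secretion, run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Look for the candidate protease, such as MT1-MMP, together with CD63 at distant spots and in pelleted vesicles. Deplete the protease and repeat all three readouts.

Limits: Crowded cultures defeat this approach, and fixed images cannot separate secretion from overlapping trails. Where spots merge, measure degraded area in each compartment. If distant spots do not exceed the blank, under-cell scoring suffices. Evidence across cell types is thin, so compare separate and pooled scores in your own images.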